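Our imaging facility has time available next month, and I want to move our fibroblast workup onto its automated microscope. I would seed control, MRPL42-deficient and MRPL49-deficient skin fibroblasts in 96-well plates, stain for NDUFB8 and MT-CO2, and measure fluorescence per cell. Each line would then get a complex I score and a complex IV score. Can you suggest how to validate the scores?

Concentrate on the complex IV score, because it could label a deficient line healthy. On immunoblots of MRPL42-deficient fibroblasts, MT-CO2 looks normal although the enzyme's activity and its COX4 subunit are low. With NDUFB8 reduced, the cells seem to have only a complex I problem. The MT-CO2 band can stay normal with MRPL49 defects too. Staining may not mirror the blots exactly, but it still measures a single subunit and cannot demonstrate activity.

Grow flasks of each line in parallel with the plates. Use part of each harvest to assay complex IV activity. Lyse the rest and blot for MT-CO2, NDUFB8 and COX4, detecting the last two in different channels because they run close together. Work at linear loads, normalize to total protein, and calculate each patient-to-control ratio. Don't use COX4 as the mitochondrial reference for your images, since it is among the proteins that fall.

Then set the imaging scores beside those results. Wherever MT-CO2 stains brightly but enzyme activity is low, overrule the image and score complex IV as deficient.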